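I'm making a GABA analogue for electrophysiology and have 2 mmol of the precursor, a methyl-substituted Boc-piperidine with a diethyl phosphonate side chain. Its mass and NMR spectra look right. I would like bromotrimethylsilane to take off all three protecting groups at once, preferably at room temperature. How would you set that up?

Run it with both 3-mercaptopropyl silica and triethylamine from the outset. The cleaved esters become ethyl bromide, which can ethylate your amine even with no base or heat, and the thiol offers it another target. Triethylamine alone could increase the damage. Per millimole of precursor, use 3.5 mmol each of thiol and base in dry acetonitrile, adding 8 mmol of bromotrimethylsilane over ice. Stir at room temperature to completion, filter, concentrate, hydrolyze and desalt. Experience with this is limited, so confirm on a small portion that NMR shows no N-ethyl group.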